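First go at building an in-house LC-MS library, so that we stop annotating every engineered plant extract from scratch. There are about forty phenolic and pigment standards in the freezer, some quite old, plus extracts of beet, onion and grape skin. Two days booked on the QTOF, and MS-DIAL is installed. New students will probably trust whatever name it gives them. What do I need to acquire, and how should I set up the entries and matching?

Build a small library from verified standards, with retention time, precursor mass and MS/MS acquired on your routine LC method. Keep compounds annotated from the extracts in a separate, tentative library.

Beforehand, prepare mixes of five to eight standards at about 1 and 10 micrograms per mL, keeping isomers apart. On day one, run them in both polarities with data-dependent MS/MS at your routine collision setting, then at 10, 20 and 40 eV. Include blanks and a repeated retention reference mix. Run doubtful old standards singly, checking mass, UV spectrum and extra peaks, since a degraded glycoside can masquerade as its aglycone. Use day two for repeats and fresh extracts, with and without spikes: beet for betalains, onion for quercetin glucosides and grape for anthocyanins.

Export inspected spectra into one MSP file per polarity, recording name, formula, InChIKey, adduct, retention time, collision energy and source file. In MS-DIAL, start with tolerances of 0.01 Da for MS1, 0.025 Da for MS2 and 0.2 minutes, with an 80 percent score cutoff. Enable retention time scoring and filtering, then check that the spiked extracts match correctly and the blanks don't.

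Retention filtering matters because host enzymes can attach sugars at unexpected positions. N. benthamiana expressing CYP76AD1 and DODA1 without an added glucosyltransferase may make gomphrenin I rather than betanin, and both give m/z 551 fragmenting to 389. For betalain work, add a gomphrenin I reference (Gomphrena globosa flowers are a source) and check that it elutes outside the betanin and isobetanin windows.

Put the confidence in the name itself, such as "rutin_STANDARD" or "betanin_PUTATIVE", so that it survives into students' spreadsheets. Have them run the reference mix with every batch and treat any match without both MS/MS and retention time as a suggestion.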